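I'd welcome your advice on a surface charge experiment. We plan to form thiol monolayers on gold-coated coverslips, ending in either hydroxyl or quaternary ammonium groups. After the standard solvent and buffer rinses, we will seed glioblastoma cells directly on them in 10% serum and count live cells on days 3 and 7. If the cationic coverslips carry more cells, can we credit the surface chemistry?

Most people would rinse, seed and compare the counts, and that is the right plan for your coverslips.

Extra care is needed when the substrate is a cured thiol–acrylate hydrogel. There, rinsing alone can make glioblastoma cells seem dependent on charge, although neutral gels support about as many live cells once they have been dialyzed and disinfected with ethanol. It isn't known whether that processing removes something or changes the gel itself. Your thiols form a single molecular layer on gold, so you have no cured network to retain material or be altered, and no reason to add days of dialysis.

Make both surfaces from the same batch of clean gold, and rinse them identically. Confirm that the monolayers have formed by your normal check, such as contact angle. Seed replicate coverslips from one suspension, with plastic controls, and record live cells, dead cells and spreading on both days. Repeat with independently prepared coverslips. If the cationic ones consistently carry more cells, attribute the difference to their surface chemistry.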